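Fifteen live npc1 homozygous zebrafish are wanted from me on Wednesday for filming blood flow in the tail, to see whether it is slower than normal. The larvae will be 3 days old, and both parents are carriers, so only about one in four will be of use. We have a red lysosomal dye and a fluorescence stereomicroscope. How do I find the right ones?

At 3 days, npc1 mutants keep a strong LysoTracker Red signal in their olfactory placodes after a washout, while their siblings do not. Freshly stained, they are only slightly brighter, so looking at once would leave me guessing. This is established for the hg37 allele, and the wait is what I need to schedule. On Wednesday I'll stain for 1 hour in the dark at 1:1000, rinse three times, and allow 2 hours in dye-free egg water. Then I'll film fifteen larvae whose placodes are still bright, expecting nearly all to be homozygotes.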